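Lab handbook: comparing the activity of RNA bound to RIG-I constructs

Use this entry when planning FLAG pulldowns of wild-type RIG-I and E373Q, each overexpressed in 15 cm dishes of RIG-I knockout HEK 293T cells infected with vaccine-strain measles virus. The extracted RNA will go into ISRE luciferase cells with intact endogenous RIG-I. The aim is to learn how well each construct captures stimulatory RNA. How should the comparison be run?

The detail that matters is overexpressed E373Q, which binds ATP without hydrolyzing it. It yields about three times as much RNA as wild type, but expect a signal near background, well short of the one third that the yield might suggest. The mutant accumulates on ribosomal RNA in uninfected cells, and host RNA probably crowds out viral RNA during infection. Suppressed infection and dilution could also account for the loss.

1. Include a GFP pulldown, save input lysates, and record RNA and protein recovery. These supply the background and the reference values needed below.

2. Transfect 250 ng of each RNA into 2.5×10^5 reporter cells per well of a 24-well plate, and read at 24 hours. Wild-type pulldown RNA is clearly active at this dose, so it confirms that the assay works.

3. Dilute wild-type RNA serially into uninfected-cell RNA, keeping 250 ng in total. Include a dilution factor equal to mutant yield divided by wild-type yield. A single dose cannot show what dilution contributes, whereas activity at this point, beside an inactive mutant sample, shows that dilution alone is insufficient.

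4. Mix the two pulldowns and compare with the same amount of wild-type RNA plus filler. This reveals whether the mutant RNA inhibits the reporter.

5. Quantify measles RNA in the inputs by RT-qPCR. E373Q signals constitutively and could restrict the virus, so a lower mutant input points to suppressed infection.

6. Quantify measles RNA in the pulldowns per unit of recovered protein, so that differences in bait recovery do not mislead you. With equal inputs, a lower mutant value shows reduced capture, as host competition predicts. Equal capture leaves dilution, inhibition or binding to viral RNA that does not stimulate.

Report the mutant's capture from steps 5 and 6, and use wild type for any preparation that must be stimulatory.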